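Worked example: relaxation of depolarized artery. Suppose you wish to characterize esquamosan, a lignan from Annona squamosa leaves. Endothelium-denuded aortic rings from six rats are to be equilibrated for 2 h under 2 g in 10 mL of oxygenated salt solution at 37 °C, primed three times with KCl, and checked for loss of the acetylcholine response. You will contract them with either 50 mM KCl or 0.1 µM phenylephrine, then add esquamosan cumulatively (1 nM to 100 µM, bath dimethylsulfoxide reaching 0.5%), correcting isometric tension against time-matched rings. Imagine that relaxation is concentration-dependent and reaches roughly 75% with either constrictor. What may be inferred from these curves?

Your correction assumes that the treated and time-matched rings differ only in esquamosan. They also differ in solvent unless the controls receive the same DMSO additions, so make sure they do. At 0.5%, DMSO can relax aorta somewhat, but I would roughly expect a few percent to perhaps 15%. That could inflate the top of the curve, but it is very unlikely to explain 75%.

The two contractions are also different baselines. Phenylephrine at 0.1 µM is usually submaximal and may fade differently from KCl tone. Separate time controls for each constrictor handle the fading, but equal percentage relaxation need not mean equal potency or an identical mechanism.

The contrast between constrictors is still informative. At 50 mM, potassium depolarizes the muscle and brings the potassium equilibrium potential close to the membrane potential, so potassium channel openers lose most of their effect. That contraction depends mainly on L-type calcium entry and does not require alpha-1 receptors, so a pure alpha-1 antagonist would leave it largely intact.

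You can infer that esquamosan relaxes rat aortic smooth muscle in a concentration-dependent way without needing endothelium, and that neither potassium channel opening nor alpha-1 blockade alone explains it. Reduced voltage-gated calcium entry is the leading candidate, although an action further downstream, such as reduced calcium sensitivity, also fits. Calcium re-addition curves in depolarized rings would be the next test, with calcium or current measurements needed to establish channel block. Confirm that contraction recovers after washout to exclude injury at 100 µM.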